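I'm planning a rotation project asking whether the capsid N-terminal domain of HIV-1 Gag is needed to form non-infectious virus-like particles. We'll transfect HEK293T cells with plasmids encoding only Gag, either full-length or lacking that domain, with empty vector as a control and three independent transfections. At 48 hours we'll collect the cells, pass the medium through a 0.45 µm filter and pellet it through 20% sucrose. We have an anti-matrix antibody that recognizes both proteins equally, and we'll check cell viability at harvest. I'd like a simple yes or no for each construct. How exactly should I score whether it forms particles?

The obvious score is a Gag band in the pellet, so I should ask what else could put one there. Filtration removes cells and large debris, the cushion excludes most soluble protein, and the viability check limits concern about lysis. Antibody bias is ruled out, and without protease each construct should give one main band. Unequal expression can be handled by blotting the cell lysates.

Extracellular vesicles are harder to dismiss. Healthy HEK293T cells release them, they pass the filter, and many pellet through 20% sucrose. Overexpressed Gag binds membranes and could leave in vesicles without assembling a shell. Empty vector cannot reveal that background because it contains no Gag. Protease protection or density would not settle it either, since vesicles also protect their cargo and overlap with particles in density.

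This matters for the deletion in particular. Much of the assembly machinery lies in the capsid C-terminal domain, SP1 and nucleocapsid, so I expect some particles to form, but a band could equally represent disordered Gag inside membranes. A yes therefore needs structural evidence.

I would blot known fractions of lysate and pellet within the linear range, correct for the fractions loaded, and calculate release as pellet Gag divided by pellet plus cellular Gag. I would report that for each transfection, then make the actual call by thin section electron microscopy of coded pellets, including empty vector, with anti-matrix immunogold if identity is ambiguous.

Score yes when all three transfections give pelletable Gag and enveloped particles with a dense protein layer beneath the membrane that are absent from the control, allowing for altered size and layer thickness. Score no detectable particles when the construct is expressed but lacks those structures while full-length Gag shows them. I'm confident that the blot alone supports only the claim that Gag was released.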